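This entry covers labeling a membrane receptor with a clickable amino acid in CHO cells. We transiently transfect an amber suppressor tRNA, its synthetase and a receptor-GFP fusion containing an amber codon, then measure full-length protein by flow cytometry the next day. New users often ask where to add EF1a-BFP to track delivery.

1. Keep BFP and other Pol II cassettes off the tRNA plasmid. A strong one can suppress neighboring Pol III activity, leaving severalfold fewer GFP-positive cells.
2. Co-transfect them instead, because merely reversing a cassette is unlikely to help.
3. Report GFP-positive cells as a percentage of all live cells. BFP and the brightness of GFP-positive cells can both look normal despite the loss.
4. Compare separate and combined designs at equal copy numbers before scaling up, since the effect is not established in CHO cells.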